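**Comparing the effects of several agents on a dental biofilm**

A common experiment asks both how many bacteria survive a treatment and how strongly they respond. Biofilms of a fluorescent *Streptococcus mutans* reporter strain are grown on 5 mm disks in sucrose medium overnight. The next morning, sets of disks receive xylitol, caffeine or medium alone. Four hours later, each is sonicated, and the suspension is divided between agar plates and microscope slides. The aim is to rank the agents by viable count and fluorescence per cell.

The ranking is trustworthy only if all groups are equally well dispersed. Although these agents inhibit growth, they can roughly double a biofilm's stiffness within hours. Stress induces the surface lectin GbpC, which is thought to crosslink cells to glucans already present. Sonication sufficient for controls can consequently leave treated samples in large pieces. These would be expected to exaggerate killing on plates and to hide responsive cells from image analysis.

Begin with a pilot that includes every treatment, sonicating disks for 4, 8, 12 and 16 cycles. Record at least three transmitted-light fields per sample. The aggregated fraction is the area occupied by objects larger than two cells, divided by the area of all cells. It gives too little weight to thick aggregates.

Next comes the decisive choice: identify the most resistant condition, find the minimum routine that disperses it, and give that routine to all groups. For imaging, start with each disk in 750 µl of buffered saline in an ice-cold cup horn, and deliver twelve full-amplitude cycles of 10 seconds on and 10 seconds off. Instruments differ, so let the pilot settle the final number. Accept it when aggregated fractions are uniformly low and control viability and fluorescence are undiminished.

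Cohesion can be assessed on additional disks by scoring the aggregates that survive a routine barely sufficient for controls. An unfamiliar agent can be screened in liquid cultures grown with and without it. Add high-molecular-weight dextran to 100 µg/ml and watch for faster clumping during up to two minutes of swirling.

Toughening is not universal. The response to these two agents requires an intact *irvA* stress pathway and may be absent when glucan is scarce. Evidence for sonication resistance is qualitative and confined to one strain background in vitro, so measure aggregation again whenever the strain, dose or biofilm age changes.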